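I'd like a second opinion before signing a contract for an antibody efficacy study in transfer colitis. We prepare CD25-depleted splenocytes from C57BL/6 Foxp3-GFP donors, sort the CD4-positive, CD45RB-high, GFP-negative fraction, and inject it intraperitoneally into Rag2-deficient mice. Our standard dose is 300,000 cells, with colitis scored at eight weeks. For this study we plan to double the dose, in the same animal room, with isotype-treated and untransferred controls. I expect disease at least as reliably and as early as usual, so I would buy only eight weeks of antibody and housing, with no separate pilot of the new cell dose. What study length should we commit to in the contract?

Could doubling the dose weaken or delay colitis? The obvious route is carrying over more regulatory T cells. So where would they get through? CD25 depletion removes most of them. The CD45RB-high gate removes more, and the GFP gate excludes Foxp3-positive cells with little CD25. Any remaining contaminants would double in number, but their ratio to naive cells would stay the same. I see little risk there.

What happens after injection? Some cells will become regulatory in the host. That also happens at your usual dose, and I have no good reason to expect a twofold change to make them dominant. Could crowding restrain the pathogenic cells? Large transfers can limit expansion through competition for antigen and cytokines. But 600,000 is close to the commonly used half million. Each cell may divide a little less, without the disease arriving later.

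Could the larger preparation cost viability? A longer sort might lose some cells, but it would have to lose about half to cancel the increase. Will the survivors meet the same stimulus? Gut flora strongly affects this model, and you are keeping the same room and recipient strain. Your own timing is therefore the best guide. The isotype group will show how much disease this cohort develops.

Might disease come too early? It could arrive somewhat sooner, and some mice might reach humane endpoints before the final week. Your routine weighing and endpoint rules should handle that. It gives me no reason to buy extra time or run a separate pilot.

I am fairly confident that your expectation holds. Commit to eight weeks of antibody and housing, and go ahead as planned.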